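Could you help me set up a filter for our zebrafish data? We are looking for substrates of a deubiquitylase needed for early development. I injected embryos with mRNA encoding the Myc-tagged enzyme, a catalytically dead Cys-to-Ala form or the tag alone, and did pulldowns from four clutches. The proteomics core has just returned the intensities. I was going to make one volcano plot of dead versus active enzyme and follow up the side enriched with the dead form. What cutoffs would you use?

Make two plots, active versus tag and dead versus tag. Start at twofold enrichment with a 5% false discovery rate, and follow up hits from either, including proteins that only the active enzyme reliably recovers. Your single plot would steer you away from those, although a dead enzyme can lose genuine substrates, probably when free ubiquitin gets stuck in its catalytic cleft. This rests on little evidence, so probe your leftover eluates for ubiquitin. If mono- or di-ubiquitin is prominent only with the dead form, begin validation with the active-only binders.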